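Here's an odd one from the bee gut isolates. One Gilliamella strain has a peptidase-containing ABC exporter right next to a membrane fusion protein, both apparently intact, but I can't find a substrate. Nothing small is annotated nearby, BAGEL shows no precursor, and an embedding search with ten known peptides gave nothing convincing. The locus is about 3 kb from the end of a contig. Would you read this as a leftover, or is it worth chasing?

It's worth chasing. An intact exporter and membrane fusion protein suggest a working system, and the precursor could easily be unannotated or beyond the contig end. I'd go in this order:

1. Translate about 10 kb around the locus, as far as the contig allows, in all six frames. Keep ORFs of 25 to 120 codons, allowing GTG and TTG starts. Look for a ribosome binding site and a 15 to 30 residue leader ending in GG, GA or GS, perhaps beside a small immunity gene. Both your searches could miss a novel peptide.
2. Open the assembly graph in Bandage and compare related Gilliamella genomes to see what continues past the break. Close it by PCR or long reads if needed.
3. Check the peptidase domain. An intact catalytic cysteine and histidine support a cleaved peptide substrate. If the cysteine is missing, as in HlyB, look for a large RTX-type protein, whose repeats could also explain the contig break.
4. Extend the leader search across the genome, including plasmids, since substrates can be encoded elsewhere. If your embedding search used cosine, which can bury short, divergent peptides, rerun it with Manhattan distance on unnormalised vectors. That doesn't always help, so check that your ten known peptides retrieve one another among the genome's ORFs before trusting an empty result.

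If that yields nothing, try overlay assays against other bee gut isolates, including under iron limitation, and mass spectrometry of supernatant searched against six-frame translations. I'd only favour a leftover if the closed region showed a deletion or a disrupted precursor.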